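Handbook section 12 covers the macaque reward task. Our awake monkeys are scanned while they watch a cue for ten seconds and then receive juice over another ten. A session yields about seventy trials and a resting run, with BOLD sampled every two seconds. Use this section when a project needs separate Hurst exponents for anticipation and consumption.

1. For each region and phase, join five-volume segments from each onset in order, because single segments are too short to analyse.
2. Cut rest into five-volume segments, shuffle them, and join them to the same total length. This reference matters most. Joining generally lifts task exponents towards segmented rest, so comparison with an intact run would mistake processing for a reward effect.
3. Apply detrended fluctuation analysis. Demean and cumulatively sum each series, remove quadratic trends in windows of size s, and take the root-mean-square residual F(s).
4. Average F(s) over sessions and fit H as the log-log slope. Use one small-scale range that is straight in all conditions, because the range affects H.
5. Contrast anticipation, consumption and segmented rest within each region, since brain-wide means conceal local effects.
6. Shuffle individual volumes to test the code, expecting H near 0.5.
7. Measure the shift from intact runs, because the evidence for it is limited and may not transfer to monkeys.
8. Report H as a short-scale comparative index, because ten seconds cannot demonstrate long-range memory.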